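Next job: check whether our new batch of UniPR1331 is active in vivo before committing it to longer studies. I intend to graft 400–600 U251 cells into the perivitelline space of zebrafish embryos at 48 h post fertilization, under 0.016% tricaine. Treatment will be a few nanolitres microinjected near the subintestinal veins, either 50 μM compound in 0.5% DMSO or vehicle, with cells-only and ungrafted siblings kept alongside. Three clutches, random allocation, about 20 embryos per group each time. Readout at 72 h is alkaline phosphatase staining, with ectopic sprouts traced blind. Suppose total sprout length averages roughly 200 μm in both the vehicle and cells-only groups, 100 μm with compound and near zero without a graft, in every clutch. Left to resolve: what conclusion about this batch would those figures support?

Those figures would support calling this batch active in vivo: it roughly halves tumour-induced sprouting at the dose tested.

Ungrafted siblings have almost no ectopic sprouts, so the 200 μm is a response to grafting. An injection beside the subintestinal veins could in principle disturb their growth through the needle, the fluid or the DMSO, but vehicle embryos would then differ from cells-only embryos. Both average about 200 μm, so the procedure has no appreciable effect on this readout. That is as expected for a few nanolitres of 0.5% DMSO, which is quickly diluted in the embryo. The treated group gets the same injection, leaving the compound as the cause of the drop to 100 μm.

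Random allocation and blind tracing guard against bias, and the same reduction in three clutches of about 20 embryos per group makes chance or an odd clutch unlikely. Report compound against vehicle, with clutch as a block, and take the batch forward into the longer studies.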